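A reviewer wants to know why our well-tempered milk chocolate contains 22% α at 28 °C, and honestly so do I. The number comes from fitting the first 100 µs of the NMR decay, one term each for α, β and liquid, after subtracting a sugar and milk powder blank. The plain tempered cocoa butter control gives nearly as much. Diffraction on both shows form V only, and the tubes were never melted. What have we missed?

Your fit is almost certainly counting form V signal as α. Cocoa butter α melts well below 28 °C, diffraction shows none, and the butter control rules out the blank subtraction as the main cause. One β term cannot fully describe form V, so the α term absorbs the remainder. A fitted α time constant of 8 to 10 µs would support this.

Remeasure with a CPMG echo train after the first 100 µs, and fit only non-negative amplitudes of these distributions:

- α: exp[−½(t/T)²], with T restricted to 11 to 13 µs.
- β/β′: exp[−½(Bt)²]·sin(At)/(At), with A from 0.145 to 0.190 rad/µs and B optimised on your control (about 0.060 to 0.067 µs⁻¹), plus exponentials from 17 to 45 µs.
- Semisolid and liquid: exponentials from 50 µs to 2 ms and 2 ms to 1.2 s, respectively.

This is semi-quantitative and can leave a few percent false α. The ranges are for cocoa butter, so try your control first.

With existing data, use the tempered butter at 28 °C, minus its liquid tail, as a fixed form V shape, and test whether adding a fixed α shape from freshly quenched butter improves the residuals. Validate on separately tempered butter, whose replicate scatter gives a rough detection limit.

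If substantial α remains, check that the blank is scaled correctly and includes cocoa solids, and drop the earliest points to test for ringing. Failing that, report only total solid fat from NMR, and take the polymorph from diffraction.

You could tell the reviewer: "The component labelled α also appears in cocoa butter containing only form V by diffraction, at a temperature above the α melting range. We therefore attribute it to the line-shape model and have withdrawn the assignment."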